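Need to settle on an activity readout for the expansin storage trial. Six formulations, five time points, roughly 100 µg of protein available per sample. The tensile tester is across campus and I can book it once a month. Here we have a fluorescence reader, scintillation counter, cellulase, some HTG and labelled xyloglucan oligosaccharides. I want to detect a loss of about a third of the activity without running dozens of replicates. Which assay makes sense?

I'd use HTG to attach the labelled oligosaccharides to paper and measure the stimulation by expansin, starting at pH 4.5. At HTG's own optimum, pH 5.5, bacterial expansin barely stimulates it, so good protein can look dead. Washing removes free label, giving a low background, whereas cellulase synergy is often weak and tensile tests are noisy. It is an indirect readout, so pilot it first.

1. As a starting point, use 10 to 20 mg of alkali-treated, washed filter paper with 20 to 30 µl containing HTG, about 1 kBq of tritiated acceptor, 0.15 M succinate and 0.5 mg/ml BSA, so that nonspecific protein effects don't mimic activity. Keep the tubes sealed.
2. Choose an incubation within the linear period, wash until no-HTG blanks are low, then dry and count. For fluorescent label, release it with cellulase and read the solution.
3. Your expansin's best pH may differ, so compare fresh protein with buffer at pH 4.5, 5.5, 6 and 6.8. Choose the largest reproducible fold stimulation with counts well above background, and check that no formulation shifts that pH.
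4. Titrate expansin from about 0.1 to 10 µg and work below half-maximal stimulation, since saturation hides losses.
5. Compare full and two-thirds doses in quadruplicate. With a 1.6-fold stimulation, for example, losing a third lowers total counts by only about 12%, so you need scatter of about 5% or less.
6. At each time point, include formulation blanks and a standard curve, using single-use expansin and HTG aliquots kept at −80°C.

Use a tensile session to check that fresh and heat-damaged expansin rank the same in both assays. If the pilot cannot resolve the two doses, freeze the timed samples and batch them for tensile testing.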